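**Assigning signals by subtraction**

What, exactly, has been subtracted when an inhibitor is added?

In bacterial cultures, aminooxyacetate is meant to stop an enzyme from producing hydrogen sulfide. Output sometimes rises instead, probably because the compound also disables chemically related enzymes that use sulfide up, while production continues by other routes.

In flowing blood, GsMTx-4 is meant to reveal how much clotting depends on mechanically activated channels. Because it also dampens a clot-promoting ATP receptor, the difference from control can be too large. Both subtractions include a second process, and that process determines the direction of error.

*Worked case*

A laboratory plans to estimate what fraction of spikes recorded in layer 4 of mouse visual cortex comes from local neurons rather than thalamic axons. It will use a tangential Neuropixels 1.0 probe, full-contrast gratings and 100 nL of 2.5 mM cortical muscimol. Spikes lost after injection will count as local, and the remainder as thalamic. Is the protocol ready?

This calculation also hands an entire difference to one source. Local neurons are the nominal target, and thalamic axons are the second process, possibly suppressed through their terminals or through withdrawal of cortical feedback. Since axons add spikes to the total, the error follows the clotting example, and the local share would be inflated.

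The protocol needs revision, because muscimol can leave axons with only about a fifth of their firing. Laboratories report differing outcomes, so the loss must be measured locally. Classify units first. Average up to 50,000 spikes per unit across channels, and find those with a second peak exceeding 1 ms and spanning more than 10 channels. Require that they keep firing while adjacent cortical cells are almost silent. Confirm that 100 nL of 100 µM tetrodotoxin in the visual thalamus stops them, then calculate both shares from the rates recorded before any drug.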